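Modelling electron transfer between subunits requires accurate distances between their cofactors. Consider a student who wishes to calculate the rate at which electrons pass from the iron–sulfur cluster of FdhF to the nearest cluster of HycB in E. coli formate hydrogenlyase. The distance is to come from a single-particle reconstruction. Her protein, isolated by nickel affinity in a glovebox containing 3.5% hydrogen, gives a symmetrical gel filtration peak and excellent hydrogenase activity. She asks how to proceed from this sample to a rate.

The hydrogen in the glovebox is the significant detail. Complex isolated in that atmosphere keeps its hydrogenase activity but only traces of FdhF, so one end of the required distance will be missing. Neither peak shape nor activity reveals this loss. The student should take fermentatively grown cells, purify and freeze grids in air, and verify co-eluting FdhF by gel and mass spectrometry. Only some particles will carry it, and the distance must come from those. Because oxygen damages the [NiFe] site, her calculated rate rests on the geometry of an air-exposed enzyme and should be labelled accordingly.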